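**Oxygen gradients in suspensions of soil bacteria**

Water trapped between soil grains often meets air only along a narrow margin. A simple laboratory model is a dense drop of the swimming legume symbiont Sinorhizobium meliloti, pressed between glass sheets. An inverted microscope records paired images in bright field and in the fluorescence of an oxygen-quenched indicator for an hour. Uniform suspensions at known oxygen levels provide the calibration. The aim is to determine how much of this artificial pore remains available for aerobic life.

Brightness reports oxygen faithfully only where cells are distributed as they are in the standards. Swimming keeps them mixed through the depth. If central oxygen runs out and swimming ceases, they collect on the lower sheet and scatter light. The most depleted region then masquerades as an oxygenated one.

The size of this error is not established. As an illustration, with an indicator 7.5 times brighter in anoxia than in air, losing half the light turns zero into about 15% of air saturation. Uniform standards cannot reproduce the sediment, and corrections from transmitted light may fail because they average over depth.

The analysis therefore starts by dividing the drop into two regions. Anticipate a core if the radius exceeds L = √(D·c_sat/(k·n)), where D is oxygen diffusivity, c_sat its saturation concentration, n the cell density and k the uptake per cell for this species and medium. **Delineate the core in every bright-field frame, confirm its immobility at high magnification, and mask it as inferred anoxic.** One outline will not serve a whole recording, because cores develop within minutes and may later recede. A frame with no core needs no mask.

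Next, remove background from the motile shell and average by distance from the margin, treating the crowded interfacial band with caution. Express intensity relative to the air standard as F, and calculate

c/c_sat = (F₀/F − 1)/(F₀ − 1),

where F₀ is the value of F without oxygen. Substitute an empirical curve if the standards depart from this relation. Any oxygen total is integrated across the shell alone.

A sound profile approaches zero at the core, and the shell is initially about L wide. Its outer value may lie below saturation. Because this behaviour is described for E. coli, verify that the rhizobia swim when aerated and stop when anoxic. Permeable walls or an uncovered drop may invalidate the inference. Direct measurement within the core requires a readout such as fluorescence lifetime.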